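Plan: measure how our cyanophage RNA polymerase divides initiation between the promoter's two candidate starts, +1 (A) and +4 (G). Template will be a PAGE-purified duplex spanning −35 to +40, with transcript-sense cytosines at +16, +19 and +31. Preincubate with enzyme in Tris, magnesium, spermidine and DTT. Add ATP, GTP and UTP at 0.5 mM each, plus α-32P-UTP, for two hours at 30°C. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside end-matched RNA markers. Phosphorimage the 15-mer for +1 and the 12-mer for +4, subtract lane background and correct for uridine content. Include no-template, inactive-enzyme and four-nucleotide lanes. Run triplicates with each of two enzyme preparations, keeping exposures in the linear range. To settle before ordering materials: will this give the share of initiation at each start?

Without CTP, polymerase should halt before +16, giving 15 nucleotides from +1 and 12 from +4, so the intended lengths are right. What I question is whether that halt holds for two hours. Correct addition by a phage polymerase takes roughly hundredths of a second. Even if a wrong nucleotide enters a hundred thousand times more slowly, bypass would take only tens of minutes. Trace CTP could contribute too, since contamination of just 0.01 percent in the other nucleotides would supply about 150 nM. Transcript release competes with bypass, but I cannot assume it always wins.

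Anything passing +16 would next halt before +19. A transcript running from +4 through +18 is exactly 15 nucleotides long, so it would fall in or very near the band assigned to +1. Meanwhile, bypass from +1 would give an uncounted 18-mer. That band could warn of trouble, but the planned ratio would still misassign products. Phosphatase treatment, markers and uridine correction cannot reliably distinguish two 15-mers, and the control lanes do not identify their starts.

I also wonder whether faster release of the 12-mer would inflate its share. Both starts occupy the same promoter, however, and each new round chooses afresh, so release mainly affects total yield. Nucleotide exhaustion seems less pressing, because even a few micromolar of short RNA would consume only a small fraction of each 0.5 mM pool. Abortive products go uncounted, which simply makes this a measure of productive initiation.

I am fairly confident that the plan risks a misleading share, so I would make two changes. First, label parallel, otherwise identical reactions with γ-32P-ATP or γ-32P-GTP, omitting phosphatase, and compare summed halted and readthrough products after correcting for specific activity instead of uridine content. Only the initiating nucleotide retains that label. Second, replace the two-hour incubation with a time course of roughly one to ten minutes, using the interval where the share stays steady.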